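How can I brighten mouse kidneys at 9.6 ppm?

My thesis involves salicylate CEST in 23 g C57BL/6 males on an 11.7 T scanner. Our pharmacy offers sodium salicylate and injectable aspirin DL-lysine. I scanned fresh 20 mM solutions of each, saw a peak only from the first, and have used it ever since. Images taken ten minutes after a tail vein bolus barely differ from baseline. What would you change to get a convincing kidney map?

Go back for the other bottle, and scan for much longer.

Your aspirin tube was blank because the acetyl group takes the place of the phenolic proton you detect. A mouse removes that group within minutes, using blood and liver esterases that your tube lacked. What then matters is how much agent arrives in the kidney, and the two compounds need not distribute alike. Plan on peak contrast of roughly 15% from aspirin DL-lysine and 5% from sodium salicylate, with aspirin also climbing faster. Neither peaks until 30–40 minutes, so your present scan is too early.

Here is the whole procedure.

1. Make up aspirin DL-lysine at about 98 mg/mL (300 mM) in sterile water just before the session. For your mice, 100 µL is approximately 240 mg/kg of aspirin, which is high enough that you must establish tolerability.
2. Map B0, and collect unsaturated references (M0) plus preinjection images at +9.6 and −9.6 ppm. Set saturation to 6 µT for 3 seconds and repetition time to 10 seconds.
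3. Inject the 100 µL intravenously, and keep interleaving those offsets for 60–70 minutes.
4. Work out ST = 1 − Mz(+9.6 ppm)/M0, with Mz being the saturated intensity. Your map is ST minus its mean before injection.
5. Smooth out motion with a running average over some 20 images, using fewer if the rise gets flattened.
6. Inspect a muscle region, which should stay near its starting value.

Run equimolar sodium salicylate through the same steps, because the evidence behind those percentages is sparse. Looser albumin binding might explain aspirin's edge, but that remains a hypothesis, and a thesis chapter on the cause would need T1 correction and a lysine-only control. Don't assume the same advantage in other organs, and expect less contrast if you move to 3 T.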